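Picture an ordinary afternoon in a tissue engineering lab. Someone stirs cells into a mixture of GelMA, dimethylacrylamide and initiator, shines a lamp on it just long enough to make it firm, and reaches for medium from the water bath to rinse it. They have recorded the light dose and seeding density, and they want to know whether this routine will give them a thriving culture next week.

The telling words are "just long enough to make it firm". At that point, much or most of the dimethylacrylamide may remain as monomer, which injures warm cells far more than cold ones. A speedy warm rinse heats them before it clears. Instead, hold 4 °C throughout illumination and two ten-minute washes, then move to fresh medium and 37 °C. Time the chilling identically for every batch and check stiffness, since some GelMA recipes stiffen when prechilled. Because the supporting work is small, verify day-one viability against your old routine.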